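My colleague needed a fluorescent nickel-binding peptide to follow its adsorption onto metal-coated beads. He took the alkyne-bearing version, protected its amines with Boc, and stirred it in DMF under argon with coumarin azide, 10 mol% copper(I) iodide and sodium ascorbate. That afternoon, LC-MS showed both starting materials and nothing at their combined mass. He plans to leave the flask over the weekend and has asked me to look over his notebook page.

He should restart with a copper ligand, trying 0.2 equivalents each of premixed 2,2′-bipyridine and copper(I) iodide, plus 0.4 of ascorbate. A peptide that binds nickel warrants a ligand from the outset. Boc covers only the amines, so the remaining groups are probably holding his small supply of copper, and waiting is unlikely to free it. Support for this remedy is limited and varies by lab. He should therefore keep a ligand-free vial alongside and look for the combined mass in both after two hours.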